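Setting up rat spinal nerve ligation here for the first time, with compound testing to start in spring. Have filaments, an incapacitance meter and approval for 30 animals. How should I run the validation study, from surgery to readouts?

I'd use six rats to learn the surgery and 24 for validation, split into 14 ligated and 10 sham. Start with Sprague Dawleys at 150 to 200 g, of the sex you'll test in spring. Make the practice surgeries terminal, ideally with an experienced surgeon, and dissect afterwards to confirm the level.

Under isoflurane at about 2%, remove the left L6 transverse process and tightly ligate L5 with 6-0 silk. Adding L6 gives the classic Chung model, but L5 alone is easier and works well. Avoid touching L4, since even stretching it causes foot dragging. Shams get the same exposure without ligation. Agree short perioperative analgesia with your vet, typically buprenorphine, and give it to both groups.

Habituate for three days, take two baselines, then test blind on days 3, 7, 14 and 21. Allow 20 minutes on the mesh and use the up-down method with 0.4 to 15 g filaments on the mid-plantar paw. Expect baselines of 12 to 15 g, falling below 4 g in most ligated rats within a week or two. For incapacitance, average three to five readings of three seconds with the rat sitting squarely. Injured-side loading may fall from 50% to around 40%, but this is less dependable, so make von Frey primary.

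Set exclusions beforehand: baseline below 10 g, foot dragging and, for drug testing, a threshold above 4 g. Mild foot eversion is normal.

Between days 14 and 21, run a randomised crossover of gabapentin at 100 mg/kg intraperitoneally against vehicle, testing before dosing and at 1, 2 and 4 hours, with three days' washout. Pregabalin at 30 mg/kg orally is a better match for oral compounds. Score sedation, which can mimic analgesia.

I'd call it validated if about 80% become allodynic, sham thresholds stay near baseline and gabapentin gives roughly 50% reversal or better. Confirm every ligature at necropsy, and use your variance and dropout rate to size the spring study.

At two weeks, shams with normal thresholds and weight bearing may still overreact to stronger forces on the operated side. This varies between labs, so check yours if the spring work needs pain-free controls. Grade responses from 0 (none) to 4 (licking or biting) with filaments up to 100 g, before and after surgery, and compare the change in area under the above-threshold curve with that in unoperated rats.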